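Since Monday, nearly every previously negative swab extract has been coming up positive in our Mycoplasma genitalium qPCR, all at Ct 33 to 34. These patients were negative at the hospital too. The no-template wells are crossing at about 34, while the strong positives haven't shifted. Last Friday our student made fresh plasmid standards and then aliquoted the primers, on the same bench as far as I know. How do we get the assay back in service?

Your primer aliquots most likely picked up plasmid on Friday. A uniform Ct of 33 to 34, including the no-template wells, points to a contaminated shared reagent, at a level too low to shift strong positives.

1. Hold all results since Friday. Discard those aliquots and any water or buffer open on that bench, quarantine the parent stocks, and order new primers and probe today.
2. Clean benches, racks and pipette exteriors with fresh 10% bleach for 10 minutes, then rinse with water.
3. In a clean area, with different pipettes and filter tips, run eight or more no-template wells using entirely fresh reagents. Swap in any old reagent you hope to keep, one at a time.
4. If fresh reagents still amplify, swab the equipment and workspace. A vector backbone PCR distinguishes plasmid from amplicon carryover. For persistent contamination, use a validated assay targeting a region outside the insert, or send samples to the hospital.
5. Resume after two or three runs with clean no-template wells, extraction blanks and known negatives, and a low positive at its usual Ct.
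6. Retest the affected extracts, re-extracting any that stay weakly positive or were opened on that bench.

Don't lower the Ct cutoff, because real M. genitalium infections often come up this late. From now on, keep plasmid work in a separate area with its own pipettes, and add standards last.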